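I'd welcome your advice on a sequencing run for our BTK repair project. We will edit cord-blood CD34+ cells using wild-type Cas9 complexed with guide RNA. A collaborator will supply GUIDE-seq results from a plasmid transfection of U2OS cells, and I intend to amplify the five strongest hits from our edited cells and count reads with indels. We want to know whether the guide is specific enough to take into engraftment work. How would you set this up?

Enlarge the panel first. Five clean sites would not clear the rest, and even the complete U2OS list can be negative in CD34+ cells while sites identified only by prediction are edited.

1. Take every hit your collaborator finds.
2. Add all candidates from a genome-wide homology search, such as COSMID allowing three or fewer mismatches in the 19 bases next to the PAM. Dozens are normal. Retain them even if they are untouched in U2OS.
3. Prepare replicate edits using your intended treatment protocol, plus mock-treated cells from the same cord unit.
4. Sequence all the sites deeply enough to detect indels well below 1%.
5. Call editing wherever the replicates consistently exceed the mock for that site.

If the panel is negative, record no detectable indels at those sites, specify the enzyme and detection limit, and proceed to engraftment. If it is positive, switch to high-fidelity Cas9, repeat the whole panel and confirm BTK repair before committing any animals.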